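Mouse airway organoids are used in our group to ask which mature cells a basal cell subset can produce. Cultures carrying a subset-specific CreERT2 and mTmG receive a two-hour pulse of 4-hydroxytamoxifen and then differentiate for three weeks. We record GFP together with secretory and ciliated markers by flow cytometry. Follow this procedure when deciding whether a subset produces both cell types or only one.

1. Derive matching cultures carrying another reporter, such as R26R-EYFP. After brief induction, recombination at Rosa26 can vary more than tenfold between reporters.
2. Pulse both sets together, so that drug exposure cannot explain a difference.
3. Divide labeled cells by live cells across several preparations, and choose the reporter with the higher fraction. Brightness does not predict the winner, which may depend on the driver.
4. Compare each cell type's share of labeled cells before declaring a fate missing. Poor recombination can hide ciliated descendants while secretory cells glow strongly.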